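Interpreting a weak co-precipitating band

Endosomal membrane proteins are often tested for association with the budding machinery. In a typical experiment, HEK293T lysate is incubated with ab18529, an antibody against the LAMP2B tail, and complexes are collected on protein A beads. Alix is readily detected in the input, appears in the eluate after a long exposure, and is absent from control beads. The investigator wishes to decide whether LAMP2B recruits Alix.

Such bands can arise because ab18529 also precipitates LAMP2A, which brings along its own partners, including Alix and CD63. Control beads recover neither isoform and therefore give false reassurance.

Before assigning Alix, probe the eluate with the LAMP2A antibody ab18528. This local check matters because the cross-reactivity evidence is limited to one cell line. If capture is mixed, repeat the precipitation in exon 9A knockout cells that retain LAMP2B and Alix. Loss of the band indicates dependence on LAMP2A. Assignment to LAMP2B requires that the band survive this knockout and disappear upon LAMP2B deletion.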